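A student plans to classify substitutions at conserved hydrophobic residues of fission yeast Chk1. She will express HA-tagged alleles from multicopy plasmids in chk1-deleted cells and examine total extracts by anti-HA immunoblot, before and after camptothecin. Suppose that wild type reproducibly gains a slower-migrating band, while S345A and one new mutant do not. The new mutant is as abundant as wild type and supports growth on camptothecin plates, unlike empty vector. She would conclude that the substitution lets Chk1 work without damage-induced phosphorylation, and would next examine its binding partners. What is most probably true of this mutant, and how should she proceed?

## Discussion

What does the missing band actually show? Wild type shifts and S345A does not, so the shift depends on that serine. But the blot measures migration, and phosphate need not always change it.

Could the mutant be unstable, or the treatment ineffective? Normal abundance and the reproducible wild type shift argue against both. Could HA be responsible? Every allele carries it, so I doubt it explains the difference.

What about the SDS? It unfolds the protein, but it also binds unevenly, favouring hydrophobic stretches. A phosphate adds almost no mass. It slows a protein mainly by altering detergent binding and the shape of the complex. She is changing hydrophobic residues, so a substitution could erase the difference in migration while leaving phosphorylation intact. That would give a stable, functional protein with one band, just as she sees.

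Does the plasmid contribute anything? It raises the dose. Excess Chk1 could support growth with only a small, invisible fraction phosphorylated. I am not told whether S345A also rescues at this dose. A true bypass is possible, but it requires a special gain of function, while these explanations do not.

So I think the mutant is most probably still phosphorylated after damage and still depends on it. I favour a lost mobility shift, though I am less sure of that mechanism.

She should postpone the binding partners. First, she should immunoprecipitate Chk1 before and after camptothecin and measure S345 phosphorylation directly, by phosphospecific antibody or mass spectrometry, alongside wild type and S345A. Second, she should test camptothecin resistance at single copy, comparing those controls with the mutant alone and combined with S345A. If the double mutant loses resistance that the single mutant keeps, the site has not been bypassed.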